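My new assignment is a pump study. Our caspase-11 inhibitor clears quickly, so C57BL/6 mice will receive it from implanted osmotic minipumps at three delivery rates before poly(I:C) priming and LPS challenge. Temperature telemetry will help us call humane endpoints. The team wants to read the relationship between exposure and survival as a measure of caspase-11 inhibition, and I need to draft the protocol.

Steady delivery won't tell me what the drug is hitting. With less than about 25 mg/kg LPS, primed mice need TLR4 to die, so survival could rise neatly with exposure through TLR4 blockade alone. I therefore can't use the comfortable challenge that most *Casp11*−/− animals survive.

I'll write in 10 mg/kg low-molecular-weight poly(I:C) and, after seven hours, 25 mg/kg LPS in PBS, each intraperitoneal. The cutoff is known for just one colony and schedule, so I'll pilot it in pump-bearing mice. Wild types and *Tlr4* knockouts must both reach endpoints, with *Casp11* knockouts doing better than wild types. If the *Tlr4* knockouts pull through, the LPS goes up.

The main run needs drug, vehicle and inactive-analog pumps in wild-type and *Tlr4*−/− mice. Telemetry stays on past 48 hours, since blocking TLR4 can postpone death. I'll also need enzyme data to name the target.

Deleting caspase-11 rescues only about a quarter at this challenge. If numbers get tight, I'll drop a delivery rate and keep the LPS dose.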